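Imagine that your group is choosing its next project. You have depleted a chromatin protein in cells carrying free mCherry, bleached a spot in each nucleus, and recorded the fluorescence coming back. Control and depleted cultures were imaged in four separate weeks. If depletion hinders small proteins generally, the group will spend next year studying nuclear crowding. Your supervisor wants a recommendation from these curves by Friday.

Before you recommend anything, think about which molecules you bleached. Fast ones pass in and out of the beam, while slow ones sit there and take the full dose. A slow few percent can therefore drag down a single fitted diffusion coefficient, and you could spend a year explaining a general slowdown that does not exist. Does free fluorescent protein have a slow pool? Some labs find one and others do not, so you must look for yourself.

Begin with the measured nuclear outline, and let nothing cross it. Fill it uniformly with a fast fraction, 1 − f, and a slow fraction, f. Each follows ∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ, where k describes bleaching.

Now run the bleach for its true length, followed by the true delay, because skipping that also biases D downward. Adjust k until you reproduce the first post-bleach profile. Add the pools over your measured region, normalise them like the data, and include imaging losses only for uncorrected curves.

Here is the part that matters most. Fit each condition by least squares with f at zero first, keeping the whole tail. Then release f and both coefficients, starting near 0.05, 50 µm²/s and 1 µm²/s, and try other starts. Average the residuals over nuclei and study the first frames. The second pool earns its place only by removing a reproducible mismatch. If its coefficient wanders, share it between nuclei and see whether your answer survives fixing it at 0.5 or 1 µm²/s.

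Compare fast D and f separately, quoting f for the whole nucleus before bleaching and resampling weeks for confidence intervals. If you can, run fluorescence correlation spectroscopy too, and distrust your model if bleaching gives a coefficient two to three times lower.

On Friday, a reduced fast D supports the crowding project. A change in f alone does not show general hindrance, or even prove binding, because photophysics and anomalous diffusion can look similar.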